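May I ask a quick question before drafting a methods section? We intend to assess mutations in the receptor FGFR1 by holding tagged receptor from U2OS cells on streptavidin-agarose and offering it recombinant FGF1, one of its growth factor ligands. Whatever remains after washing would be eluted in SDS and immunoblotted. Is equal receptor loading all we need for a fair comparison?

No. Streptavidin-agarose itself retains recombinant FGF1 strongly, through an unidentified mechanism, so even equally loaded lanes overstate receptor binding. First put your ligand through the identical dose and washes on beads without receptor, and blot it alongside a wild-type pull-down. If FGF1 sticks, FGF2 is a workable replacement for assessing FGFR1 ligand binding, with a bead-only control of its own. Should your question require FGF1, try changing the blocking, washes or support, then test again. Compare mutants once the bead-only signal is far below the wild-type signal, subtracting it before normalizing to receptor.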